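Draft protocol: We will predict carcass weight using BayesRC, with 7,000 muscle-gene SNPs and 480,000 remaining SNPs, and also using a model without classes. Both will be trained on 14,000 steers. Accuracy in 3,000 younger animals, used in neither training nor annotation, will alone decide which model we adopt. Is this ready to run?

Comments: Overfitting would be most reviewers' first concern, but the younger animals provide a separate test. A small class does face a huge, correlated competitor, an arrangement in which weak signals can be credited to the wrong side. BayesRC can thus place hundreds to thousands of tiny effects outside even a perfect annotation, so interpreting the split takes simulation on your own genotypes.

That misleads only when the conclusion depends on where effects sit. Yours depends on prediction, and any cost of misplaced effects is already included in the measured accuracy. Go ahead as drafted.

1. Fit both models to the same training steers.
2. Predict the 3,000 younger animals.
3. Calculate accuracy identically for both models.
4. Adopt BayesRC if it predicts better.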